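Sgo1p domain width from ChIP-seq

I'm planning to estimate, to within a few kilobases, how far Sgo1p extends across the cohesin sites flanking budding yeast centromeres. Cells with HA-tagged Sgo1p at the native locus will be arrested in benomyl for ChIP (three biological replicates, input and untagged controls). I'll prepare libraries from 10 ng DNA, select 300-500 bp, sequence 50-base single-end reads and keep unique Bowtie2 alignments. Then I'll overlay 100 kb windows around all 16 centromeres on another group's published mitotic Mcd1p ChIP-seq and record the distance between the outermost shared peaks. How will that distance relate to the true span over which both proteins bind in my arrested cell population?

Let's start with what we count, which is DNA recovered with HA-tagged Sgo1p, averaged across cells. Benomyl removes spindle tension, so Sgo1p should remain around centromeres. Our fragments blur each edge by only a few hundred bases.

What would we see without Sgo1p binding? Highly transcribed genes can give spurious peaks in unrelated ChIPs, and one distant shared peak could inflate our span. However, these should also appear in our untagged control, so we can exclude them.

Could the borrowed Mcd1p map mislead us? Strain and workflow affect peak heights, but cohesin positions largely follow convergent genes and are stable. On the same genome assembly, we are unlikely to see shifts of several kilobases. Because cohesin continues along the arms, our own Sgo1p data set the endpoints.

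We could miss a faint outer site, so we should check that those endpoints hold across reasonable thresholds. Sgo1p enrichment falls away beyond the pericentromeric borders, making this mainly a concern for occasional chromosomes.

Our distance should therefore match the population's shared span to within a few kilobases at most centromeres. It describes the outer extent of enrichment, without implying continuous binding or that every cell occupies the full width.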